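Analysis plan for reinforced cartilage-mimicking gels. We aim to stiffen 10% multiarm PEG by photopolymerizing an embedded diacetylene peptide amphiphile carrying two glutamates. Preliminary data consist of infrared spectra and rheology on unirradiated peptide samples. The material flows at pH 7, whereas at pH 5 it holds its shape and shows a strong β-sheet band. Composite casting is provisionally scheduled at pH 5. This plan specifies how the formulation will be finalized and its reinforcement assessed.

The peptide gels just where its glutamates begin losing their charge, and nothing measured so far shows that it reacts there. Charge suppression can strengthen assembly while reducing polymerization, apparently by changing the packing that diacetylenes require. We will therefore make the pH 7 liquid our default and exclude initial stiffness and β-sheet intensity from the ranking.

The selection endpoint will be absorbance integrated from 400 to 700 nm. Salt-free 5 mM samples at pH 5, 7 and 9 will be compared at matched exposures between 30 seconds and one hour, followed by finer steps around the leader. This endpoint is relative and does not give absolute conversion. Because support for pH 7 comes from a single amphiphile, the screen can overrule the default.

All components will be brought to the selected pH before mixing, with amphiphile at 50 mM and cross-linker added last. Set gels will be irradiated under mineral oil until the slowest sample's modulus plateaus. We will report storage modulus before and after exposure at 0.1% strain and 1 Hz, alongside a nonpolymerizing control.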